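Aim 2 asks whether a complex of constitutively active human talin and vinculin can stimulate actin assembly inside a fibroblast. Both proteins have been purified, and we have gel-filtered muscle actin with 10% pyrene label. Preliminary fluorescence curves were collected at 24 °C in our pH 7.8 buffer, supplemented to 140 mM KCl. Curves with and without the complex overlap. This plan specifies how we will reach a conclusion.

We will treat these curves as inconclusive. Added salt weakens electrostatic binding and can erase nucleation in cool, alkaline buffer, although the complex can work at cellular temperature and pH.

The primary assay will therefore combine 37 °C, pH 7.0 (adjusted warm) and 100 mM KCl. An activity control will use 20 °C, pH 7.8 and 25 mM KCl. Within each condition, we will divide the maximum slope with complex by that of actin alone. If neither shows stimulation, we will check protein quality and activation. Activity above 100 mM KCl is unestablished and will be tested separately.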